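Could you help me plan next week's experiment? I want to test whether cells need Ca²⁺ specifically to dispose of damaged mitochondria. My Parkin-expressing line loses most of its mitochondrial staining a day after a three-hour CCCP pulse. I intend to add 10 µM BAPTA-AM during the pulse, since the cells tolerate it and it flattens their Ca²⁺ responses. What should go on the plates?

Give the first plates to choosing the dose. At 10 µM, BAPTA-AM can suppress autophagy as a whole, so mitochondria could persist in healthy, well-buffered cells without any mitophagy-specific defect.

1. Set up vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP, using your intended loading conditions.
2. Prepare paired wells for every condition, and give one well 200 nM bafilomycin A1 for about two hours.
3. Blot for LC3 and normalize for loading. Flux is LC3-II with bafilomycin minus LC3-II without it.
4. Keep only doses whose flux stays near the matching vehicle value.
5. Apply those doses during the CCCP pulse, allow 21 hours in fresh medium, and score the percentage of cells retaining more than five mitochondria.

Your best candidate is 5 µM, which can inhibit clearance without detectably impairing flux in Parkin-expressing RPE1 cells. Evidence for that window is limited, so let your own replicate blots decide. If clearance falls only where flux also falls, chelation cannot establish the specific requirement you are asking about.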